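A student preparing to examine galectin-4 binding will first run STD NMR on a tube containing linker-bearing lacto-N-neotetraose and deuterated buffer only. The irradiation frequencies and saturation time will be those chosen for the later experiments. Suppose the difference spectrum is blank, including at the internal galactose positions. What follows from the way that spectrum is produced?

For each proton, the difference signal is D = I(off) − I(on), the intensity without saturation minus that with it. A blank arises if the intensities are equal or if both are lost in noise. The second case occurs when a protein severely broadens a residue, as galectin-4 does to this ligand's internal galactose.

This tube, however, contains no protein to broaden anything. Hence D ≈ 0 means I(on) ≈ I(off), and the irradiation is not directly saturating the ligand. Accept the control and proceed with these irradiation settings.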